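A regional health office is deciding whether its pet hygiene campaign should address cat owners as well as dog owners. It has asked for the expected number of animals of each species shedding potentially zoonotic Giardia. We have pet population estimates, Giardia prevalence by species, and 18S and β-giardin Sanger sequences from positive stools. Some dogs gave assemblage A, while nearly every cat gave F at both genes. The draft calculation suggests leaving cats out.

A stool sequence is the outcome of a competition. The animal may shed several assemblages, the primers copy some more efficiently than others, and the trace displays the winner. Two assays can pick the same winner, and 18S and β-giardin both often pass over B.

The office needs N × p × z, where N is the population, p is Giardia prevalence and z is the fraction of infected animals carrying A or B. Barring false positives, we observe about z × s, where s is the chance that the panel reveals such carriage. A second assay sharing the first one's blind spot barely raises s. The low figure for cats could therefore reflect low s as easily as low z. The procedure follows from this.

1. To raise s, use complementary assays. Screen with an 18S fragment covering the 5′ positions that distinguish F, then add β-giardin and glutamate dehydrogenase. The last often fails but can expose otherwise hidden B. Triose-phosphate isomerase or assemblage-specific PCRs may also help.
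2. Since hidden mixtures produce agreement, run everything on concordant samples too.
3. Since each assay sees only part, pool all assemblages found. Repeat surprises, as contamination or recombination can also cause discordance.
4. Count reliable A or B as "yes". Count "no" only after assays able to reveal both in mixtures have succeeded and found neither. All others, currently including our F cats, are "undetermined".
5. For each host species, assay and assemblage, calculate detections by that assay divided by detections by any assay. Infections missed by all are absent from the denominator, so this overstates sensitivity. Check directly with known DNA mixtures.
6. With Y "yes" results among T infected animals tested, report N × p × Y/T as a minimum estimate, together with the undetermined count.

Existing evidence is too sparse and primer-dependent to supply s as a correction factor, and carriage does not prove transmission. While most cats remain undetermined, however, these data cannot justify dropping them from the campaign.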